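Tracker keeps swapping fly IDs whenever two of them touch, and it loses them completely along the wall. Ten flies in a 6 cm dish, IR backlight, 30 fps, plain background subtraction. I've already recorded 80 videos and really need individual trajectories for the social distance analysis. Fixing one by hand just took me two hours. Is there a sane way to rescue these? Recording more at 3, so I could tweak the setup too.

Yes, they're probably rescuable, so stop correcting by hand. Nearest-neighbor distances don't need identities, only correct detections.

1. Fix the wall losses first. Resting flies get absorbed into an averaged background, so rebuild it from a bright percentile (around the 95th) of frames across each video, then divide by it to flatten the dark rim.
2. Retrack with idtracker.ai or TRex, which recover identities by appearance. FlyTracker is worth trying if resolution is low.
3. Validate against your corrected video, then batch the rest, splitting tracks at unresolved contacts.

Before 3, extend the diffused backlight beyond the dish, fill the frame, lock exposure and record an empty background. Keep the arena unchanged if you're pooling with those 80. For future experiments, sloped walls and a Sigmacote-treated lid keep flies on the floor.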